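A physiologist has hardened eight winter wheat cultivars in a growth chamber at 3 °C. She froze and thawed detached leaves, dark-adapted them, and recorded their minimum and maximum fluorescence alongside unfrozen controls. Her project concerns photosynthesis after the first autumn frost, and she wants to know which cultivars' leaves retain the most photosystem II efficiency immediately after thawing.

A dark-adapted leaf emits Fo with its reaction centers open and Fm with them closed. Photochemistry accounts for the difference, so maximum efficiency is Fv/Fm = (Fm − Fo)/Fm. Freezing injury lowers this ratio.

Inferring whole-plant winter survival would require a further assumption, that leaf tolerance tracks plant tolerance. That holds poorly in freshly hardened wheat and better in late winter, after prolonged natural frost.

Here, however, the freshly hardened leaf is itself the subject, so that assumption is unnecessary. Calculate Fv/Fm, divide each cultivar's mean by its control mean, and rank.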